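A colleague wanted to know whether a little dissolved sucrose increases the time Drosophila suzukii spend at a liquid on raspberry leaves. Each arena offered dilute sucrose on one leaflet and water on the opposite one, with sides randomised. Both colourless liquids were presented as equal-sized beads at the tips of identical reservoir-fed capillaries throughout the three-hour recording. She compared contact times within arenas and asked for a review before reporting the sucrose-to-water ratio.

A hasty verdict that water is too weak a control would be mistaken here. That objection applies when a bait is a lasting gel or paste and its control is a drop of water that differs physically and soon disappears. Flies can favour even plain agar over such a drop, so the comparison mixes the ingredients with the response to the object. In those assays, bait should face agar, and agar should also face water.

Here both choices were liquid beads of the same size and colour, maintained on identical capillaries for the whole recording. Water is exactly the treatment with the sucrose left out. Substituting agar would introduce a difference that the design currently avoids.

She should go ahead with her analysis. For each arena, the two contact totals form one pair, and the number of arenas is the sample size. She can report the sucrose-to-water ratio with its confidence interval. An interval wholly above one would support more time spent at sucrose, although it would say nothing about attraction from a distance.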